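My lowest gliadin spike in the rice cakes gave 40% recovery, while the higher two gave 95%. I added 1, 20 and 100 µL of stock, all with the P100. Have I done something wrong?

Yes, but it's easily fixed: 1 µL is well below the range of a P100, which is normally 10 to 100 µL. Delivering just 0.6 µL too little would explain your result. The 95% recoveries at 20 and 100 µL suggest that your stock, extraction and assay are working well.

For the repeat, I'd do this:

1. Make a fresh 1 in 20 dilution, using 50 µL of stock and 950 µL of the same solvent. For gliadin that's often 60% ethanol. Avoid plain water, in which it dissolves poorly.
2. Add 20 µL of that dilution, which gives the same amount of gliadin as 1 µL of stock.
3. Prewet the tip a few times and dispense promptly onto the sample, because ethanol solutions tend to drip. Spike each weighed portion directly and extract the whole portion.
4. Prepare three replicates, plus an unspiked rice cake and the same spike in extraction solution without any sample.

A P2 would also do the job, but the dilution is more forgiving. For future series, make a working solution for each level so that every sample receives the same volume.

If recovery comes back at around 80 to 120%, it was the pipetting. Keep the original result in your records with the reason for repeating it.

If it's still low, check where that spike falls on the curve after all the extraction dilutions. Near or below the lowest nonzero standard, a small absorbance error or blank subtraction can shift recovery a long way, so move the spike to two or three times the LOQ. If it's already comfortably in range, look at the spike without sample. A low result there points to the dilution, losses on the tube or the curve fit, so try low-binding tubes and check that the bottom standards read back correctly. If only the rice cake is low, the matrix is responsible, and you should set your reporting limit at the lowest level that recovers acceptably.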